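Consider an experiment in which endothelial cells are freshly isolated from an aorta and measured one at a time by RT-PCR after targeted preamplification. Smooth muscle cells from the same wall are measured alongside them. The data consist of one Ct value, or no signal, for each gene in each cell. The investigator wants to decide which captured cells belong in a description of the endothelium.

Let a smooth muscle cell contain M copies of Myh11 RNA, and an endothelial lysate contain fM, where f is small. Each cycle roughly doubles the product, so the endothelial signal arrives log2(1/f) cycles later. A hundredfold difference means about seven cycles, which can still be detectable after preamplification.

A present-or-absent rule then scores both cells alike, and can reject the entire endothelium. A contaminant or doublet, however, contains roughly M copies. The information therefore lies in the delay.

To allow equal room on each side, set C = (median candidate Ct + median smooth muscle Ct)/2. If C falls in a clear gap, retain Cdh5-positive cells whose Myh11 Ct exceeds C or is undetected. Overlapping cells remain ambiguous.

Because Myh11 made the selection, other genes must verify it. Gpr116 and Eltd1 should generally be present, and Lgr6 and Mrgprf low or absent. A doublet would tend to express both pairs strongly.

This reasoning holds whether the trace is transcribed or carried over. Evidence for its prevalence is sparse, so plot both populations first.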